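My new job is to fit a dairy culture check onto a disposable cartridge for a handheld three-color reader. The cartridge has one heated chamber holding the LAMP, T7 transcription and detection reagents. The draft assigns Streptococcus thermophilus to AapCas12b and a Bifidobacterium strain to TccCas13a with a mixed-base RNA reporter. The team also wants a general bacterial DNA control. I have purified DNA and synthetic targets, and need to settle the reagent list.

Each color arises when an enzyme recognizes its target and starts cutting nearby reporters. Activated AapCas12b can cut RNA as well as DNA, including our mixed-base reporter, although it spares poly(U). In a shared chamber, Streptococcus alone could therefore produce a Bifidobacterium signal. Some labs use this pair without reported interference, so I must check ours.

1. I will first run the intended mixture with only abundant Streptococcus target and watch the RNA channel. I will also test each activated enzyme against each reporter at working temperature, alongside no-target reactions. For Cas12b, that means about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer. Without crosstalk, TccCas13a keeps its assignment.

2. If the channel lights, I will give AapCas12b a poly(T) DNA reporter and move Bifidobacterium to HheCas13a with poly(U). HheCas13a does not always work in one pot, so I must screen primers and guides and verify its signal before ordering cartridges.

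3. TccCas13a then reports only the bacterial control. Streptococcus itself must count as evidence of a valid sample, and three dark channels mean an invalid test. TccCas13a cuts poly(U) somewhat, which I can limit by lowering that reporter's concentration.

4. I will start at 56 °C for one hour with 80 nM of each enzyme–guide complex, 4 µM DNA reporter, 1 µM poly(U) and 2 µM mixed-base reporter.

5. I will run no target, each synthetic target alone and every combination, subtract the no-target background, and divide by each channel's highest corrected signal.

Above all, abundant Streptococcus target must leave the Bifidobacterium channel at baseline. Blanks cannot establish this because Cas12b stays inactive. If a stray signal there requires activated Cas12b and persists without Cas13a, I change the reporter.

Evidence for this three-channel design is thin. I will rescreen reporters for any other buffer, temperature or Cas12 enzyme, and separately validate crude yogurt and trace Bifidobacterium amid excess Streptococcus.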